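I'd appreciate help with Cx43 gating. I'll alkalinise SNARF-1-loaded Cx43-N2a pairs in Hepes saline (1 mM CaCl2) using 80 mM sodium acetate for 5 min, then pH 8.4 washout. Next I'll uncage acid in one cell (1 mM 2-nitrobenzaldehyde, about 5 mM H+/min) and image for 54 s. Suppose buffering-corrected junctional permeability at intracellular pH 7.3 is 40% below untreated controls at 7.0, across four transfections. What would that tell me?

The main alternative to pH gating is that your manipulations raise cytoplasmic Ca2+, which can also close Cx43. Substantial closure generally needs a sustained rise to several hundred nanomolar or into the micromolar range, from roughly 100 nM at rest. Acetate loading can displace some Ca2+ from buffers, and alkalinisation can encourage entry or release. However, these are intact cells with working pumps in 1 mM calcium, the acetate is washed out before measurement, and pH 7.3 is a mild destination. A rise large and persistent enough to remove 40% of the coupling is unlikely. Uncaging is a weaker candidate still, since controls receive it too.

The probe acid could also move the pH you are trying to test. Over 54 s you release about 4.5 mM H+, which, with a rough buffering capacity of 15 to 30 mM per pH unit, lowers the source cell by 0.15 to 0.3 units, less whatever escapes to its partner. Each permeability therefore represents a short pH interval. That is well short of strong acid block, and any slight acid closure would affect the controls more, shrinking your difference.

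Finally, protons cross junctions mostly on mobile buffers, whose availability changes with pH. That could distort raw acid spread, but your correction addresses it, provided it uses the mobile buffering appropriate to each pH. The residual error would need to be about 1.7-fold over just 0.3 units to explain the result, which is implausible.

I would read your result as evidence that modest alkalinisation reduces Cx43 junctional permeability, to about 60% of control when starting at pH 7.3. Together with the established closure at acidic pH, that supports a biphasic dependence, with coupling greatest somewhere near resting pH. Two points won't locate the optimum or identify the molecular sensor, but the plan supports alkaline inhibition as it stands.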